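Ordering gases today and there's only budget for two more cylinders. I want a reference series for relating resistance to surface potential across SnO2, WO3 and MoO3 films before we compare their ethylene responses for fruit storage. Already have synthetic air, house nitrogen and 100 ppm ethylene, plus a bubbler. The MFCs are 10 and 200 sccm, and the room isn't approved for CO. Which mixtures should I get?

I'd get hydrogen at about 1000 ppm in nitrogen and NO2 at about 20 ppm in synthetic air. Hydrogen replaces CO as the reducing gas and is far below its flammable limit at that level. NO2 pushes the surface potential the other way and gives a particularly strong response on WO3. Confirm that the room is approved for dilute NO2 before ordering, given the CO restriction.

At 200 sccm total, running the small MFC from 1 to 10 sccm gives 5 to 50 ppm hydrogen, 0.1 to 1 ppm NO2 and 0.5 to 5 ppm ethylene. The nitrogen balance lets you also test hydrogen without oxygen. When diluting it into air, oxygen only falls from about 21% to 20%, which you can check with a nitrogen blank.

You already have an oxygen series for free. Air through the small MFC into nitrogen gives roughly 0.1 to 1% oxygen, with straight air as the top point. Check the house nitrogen first, because residual oxygen and water set your lower limit. Accept this as a film's reference only if resistance and work function both rise reversibly with oxygen and log resistance is linear in work function. Undoped flame-made γ-WO3 can fail this test even in dry gas, possibly because molecularly adsorbed oxygen shifts the work function without a matching resistance change. If a film fails, leave that series unfitted and use the slope of its ethylene series in dry air, if linear, as your guide, bearing in mind that it may include surface dipole changes.

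If NO2 isn't allowed, buy high purity nitrogen instead and rely on hydrogen, plus oxygen for the films that pass. If the house supply is already clean, spend that slot on 10 ppm ethylene in air, which covers 0.05 to 0.5 ppm and is useful for sensitive fruit.

Run all three films at the same temperature, starting around 300 °C, and plot log resistance ratio against the potential change from each air baseline, fitting each gas separately. Keep oxygen present at first, since hydrogen can reduce WO3 and especially MoO3 beyond the surface. It also forms hydroxyls, so its slope may differ from the oxygen series. Run NO2 last because it clears slowly.

Do the series dry, then humid, since fruit stores are very damp. Send only the carrier through the bubbler and add the test gas downstream, as water absorbs NO2. Make sure you have a stainless regulator for that cylinder.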